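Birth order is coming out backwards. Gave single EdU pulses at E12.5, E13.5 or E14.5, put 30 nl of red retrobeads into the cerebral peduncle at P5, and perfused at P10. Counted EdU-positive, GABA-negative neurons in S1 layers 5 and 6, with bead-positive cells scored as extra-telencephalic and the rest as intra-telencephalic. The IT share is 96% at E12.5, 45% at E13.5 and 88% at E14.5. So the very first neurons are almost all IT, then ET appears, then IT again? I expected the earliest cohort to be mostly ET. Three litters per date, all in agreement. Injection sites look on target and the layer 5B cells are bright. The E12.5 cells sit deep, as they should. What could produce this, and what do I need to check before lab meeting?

Scoring every bead-negative cell as IT is the likely cause. Small peduncle injections label mainly E13.5-born neurons and miss almost all E12.5 cells, even when on target. Those early cells are probably layer 6 corticothalamic neurons, plus some subplate, whose axons don't reach the peduncle. Corticothalamic cells at E12.5, layer 5B ET cells at E13.5 and mostly true IT cells at E14.5 would give just this pattern, with birth order intact.

Before lab meeting, I'd do these checks:

- Split your existing counts into layers 5A, 5B, 6A and 6B. This is quickest, and the early bead-negative cells should pile up in layer 6.
- Stain spare sections for FOXP2 or TLE4 alongside EdU. Widespread overlap would support corticothalamic identity. TBR1 is less useful because it also marks IT cells.
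- Count the fraction of large, strongly CTIP2-positive layer 5B neurons containing beads. A 30 nl injection can miss part of the tract, inflating the IT share at any date.
- Recount only strongly EdU-labeled nuclei, since faint ones may have been born after further divisions.

On your slides, relabel the groups "peduncle-labeled" and "unlabeled," and present the corticothalamic explanation as provisional. If the markers are ambiguous, try a second tracer in VPM/POm in the next cohort. Identify IT cells positively too, by saturating the opposite side of the corpus callosum at P5 with 0.5% cholera toxin B (two sites, about 460 nl each) and collecting at P10. Before pruning, IT neurons broadly have callosal axons and ET neurons almost never do, so expect few E12.5 cells to label. Leave cells with neither tracer unclassified.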